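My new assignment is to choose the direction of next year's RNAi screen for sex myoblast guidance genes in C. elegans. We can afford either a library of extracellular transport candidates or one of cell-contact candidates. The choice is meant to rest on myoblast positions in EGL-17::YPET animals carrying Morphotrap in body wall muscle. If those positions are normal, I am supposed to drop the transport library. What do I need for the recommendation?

A quick recommendation would discard the transport library on the strength of a trap that does not visibly catch this ligand. With EGL-17::YPET and muscle Morphotrap, migration stays normal even though EGL-17 must disperse. I would be steering a year's work with an uninformative result.

I need positions from animals in which dispersal really changes. Single-copy egl-15(5a) driven by Pmyo-3 provides a sink that does not rely on the tag. With endogenous egl-17::mNeonGreen, I can use spinning disk imaging to see ligand collect on muscle and compare myoblast content with no-sink controls at the same stage and position. I expect only about half the cells to be misplaced. I mustn't read the rest as independent of dispersal, because depletion is partial, and even they contain less ligand.

The stronger evidence is egl-17::mNG::nlg-1TM, which tethers the ligand and disrupts migration in essentially all myoblasts. Its activity control is expression in muscles touching the myoblasts of otherwise wild-type animals, where it disrupts migration as free ligand does.

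I'll recommend keeping the transport library, and support that choice with the sink and tether comparisons.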